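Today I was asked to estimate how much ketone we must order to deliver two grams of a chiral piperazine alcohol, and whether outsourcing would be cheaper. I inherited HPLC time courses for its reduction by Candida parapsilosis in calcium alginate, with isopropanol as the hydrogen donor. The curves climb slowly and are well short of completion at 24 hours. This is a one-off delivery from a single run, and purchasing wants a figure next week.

Most people would take the existing conversion, allow for isolation losses and calculate the order. That treats the calcium result as the yeast's limit, and it could make me overbuy or outsource needlessly. Freshly made zinc alginate beads can carry slow ketones much further, even when an amine is present. Calcium earns its place through extended reuse, and I have only one run.

Before costing anything, I will drip portions of the same slurry into chilled 2% w/v zinc chloride and calcium chloride. Both get 12 hours to cure and three washes with 50 mM Tris, pH 7.5. I will then assay our ketone at equal loadings, sampling at 2, 4, 8 and 24 hours and checking enantiomeric excess. I cannot budget on an assumed gain, because the effect has little replication and its cause is unknown.

For each bead type, moles of ketone needed will equal target moles of alcohol divided by the product of fractional conversion and fractional recovery. I will set the cheaper option that meets our purity specification against the outside quote.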